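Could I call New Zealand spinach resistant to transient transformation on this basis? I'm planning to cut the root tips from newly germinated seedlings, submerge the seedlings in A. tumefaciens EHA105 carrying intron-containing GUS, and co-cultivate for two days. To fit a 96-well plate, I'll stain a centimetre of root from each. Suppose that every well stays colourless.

Best answer: You would be judging an entire plant by the piece you damaged. Damage may assist the bacteria while expression turns up in another, more receptive organ, although that explanation is conjectural. Your wells could then all be blank with transformed shoots lying in the bin, and you would abandon a usable species.

Its relative, ice plant, shows why this is worth checking. In young seedlings, cutting the root tip raises the success rate with EHA105, yet the roots don't stain and the cotyledons usually do. I can't promise the same distribution in your plant. Use larger wells, stain the seedlings whole beside uninfected controls, and record roots, hypocotyls and cotyledons separately. If the cotyledons turn blue, sample those in later assays, and confine your negative conclusion to the roots.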